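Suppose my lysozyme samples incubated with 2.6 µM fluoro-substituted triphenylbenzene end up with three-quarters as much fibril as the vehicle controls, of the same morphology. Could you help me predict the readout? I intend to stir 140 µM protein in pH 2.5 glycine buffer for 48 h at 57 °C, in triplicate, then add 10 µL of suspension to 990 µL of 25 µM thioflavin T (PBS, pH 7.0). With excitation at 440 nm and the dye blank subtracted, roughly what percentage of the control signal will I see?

The hundredfold dilution is the key detail. An aromatic compound could quench thioflavin T or compete for its sites, but your cuvette will contain only 26 nM compound against about 25 µM dye and 1.4 µM protein. That is roughly one molecule per thousand of dye, far too little to absorb appreciable light. Even if it all bound to fibrils, there would be only about one per 40 protein molecules, so appreciable displacement or quenching is unlikely.

With unchanged morphology and excess dye, fluorescence should track fibril mass. Expect about 75% of the control signal, provided you resuspend each sample evenly before taking the aliquot.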